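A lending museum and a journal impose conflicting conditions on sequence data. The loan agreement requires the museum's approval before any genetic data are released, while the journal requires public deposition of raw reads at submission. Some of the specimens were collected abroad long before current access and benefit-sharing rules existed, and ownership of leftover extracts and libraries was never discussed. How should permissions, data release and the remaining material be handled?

Get the museum's written approval before submitting or uploading anything, because the loan agreement is a commitment already made. Send the curator a specimen list and specify the repository, the release date and exactly what will become public, including raw reads and assemblies. Explain that ENA and SRA cannot restrict reuse after release. Offering to cite voucher numbers and share the manuscript often helps.

If approval will take time, ask the museum and editor whether they would accept private deposition, with reviewer access and release on publication. If the museum objects to particular specimens, request an exception allowing access through the museum, as many journals accommodate third-party restrictions. Failing that, remove those specimens or choose another journal.

For the foreign material, check country by country with the museum's registrar and your institution's compliance office. Historical collections generally fall outside the Nagoya Protocol, which took effect in October 2014, and EU and UK rules do not apply retrospectively. However, some national laws, notably Brazil's, cover new uses of old material and sequence information. Start with the ABS Clearing-House, write to the national focal point where the position is unclear, and keep the correspondence with evidence of collection dates. Museum approval does not replace any permission required there. Even without a legal obligation, it is good practice to involve researchers in the country of origin and share the results.

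Treat leftover extracts and libraries as under the museum's control until agreed otherwise, and keep them frozen without further use or transfer. I would propose returning the extracts and retaining the libraries for a fixed period covering revisions, with new projects needing fresh consent. If the museum lacks freezers, a recognised biobank can hold them on its behalf.

Put all of this in one signed loan amendment covering data release, ownership, storage, reuse and disposal, and use the same wording in future loan requests.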